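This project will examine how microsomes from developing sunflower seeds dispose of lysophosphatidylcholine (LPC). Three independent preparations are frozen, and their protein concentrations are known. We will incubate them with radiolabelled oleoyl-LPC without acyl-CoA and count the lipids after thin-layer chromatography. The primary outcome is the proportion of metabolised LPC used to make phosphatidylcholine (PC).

Conventional assays use excess substrate, which here could switch the main product from PC to free fatty acid. We will therefore quantify endogenous LPC per tube, E, by gas chromatography and add an amount, A, just below it. Because evidence for the switch is limited, we will also test 0.5, 1, 2 and 5 times E.

The outcome will be T/(T + H), where H is fatty acid counts and T combines PC with its probable product, diacylglycerol. Absolute amounts will use the stock specific activity multiplied by A/(A + E), correcting for dilution.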